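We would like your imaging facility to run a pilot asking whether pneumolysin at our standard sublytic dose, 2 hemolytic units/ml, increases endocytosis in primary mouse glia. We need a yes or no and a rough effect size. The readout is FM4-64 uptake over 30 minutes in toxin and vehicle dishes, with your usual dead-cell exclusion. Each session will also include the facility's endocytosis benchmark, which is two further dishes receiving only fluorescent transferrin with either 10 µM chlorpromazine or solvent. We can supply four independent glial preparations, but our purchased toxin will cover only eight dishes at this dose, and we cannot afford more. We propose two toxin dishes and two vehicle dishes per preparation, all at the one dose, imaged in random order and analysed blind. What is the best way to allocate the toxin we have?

Eight toxin dishes across four preparations give me four independent comparisons, and that number matters more than how many cells we image. If cells vary by 50%, measuring a hundred brings the sampling error of a dish mean to about 5%, probably below the variation between dishes. Supposing that dishes vary by 15% and the toxin response varies similarly between preparations, your design would estimate the effect to within roughly 35 percentage points. Those are guesses, but they suggest that a doubling would be clear, a 50% rise probably detectable, and a 15% rise unresolved. That suits a pilot.

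I can't see a better use for the toxin. Concentrating it in fewer preparations would sacrifice biological replication. A second dose would thin out the comparison you care about to answer a question you haven't asked. Single dishes would save toxin, but one failed dish would then cost a whole preparation.

I did wonder about chlorpromazine, since it enters membranes and could alter both FM4-64 staining and toxin action. Here it goes only into separate transferrin dishes, so it meets neither and uses none of your supply. It will show whether the cells and imaging can register a change in endocytosis that day, which is all the benchmark needs to do.

The pores deserve more thought. A pneumolysin pore is around 25 nm across, far wider than FM4-64, so dye could enter a permeabilized cell and stain internal membranes without endocytosis. However, your dose is sublytic, and the usual dead-cell stains are similarly small molecules, so cells that stay leaky should be flagged and excluded. Brief openings that reseal are harder to rule out, though I expect them to admit much less dye. Endocytosis triggered by membrane repair would be part of the effect you want to measure.

I am fairly confident that your allocation is the best one available. I would go ahead with two toxin and two vehicle dishes from each of the four preparations, all at 2 hemolytic units/ml, randomized and analysed blind, with the effect size taken from the four paired comparisons.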